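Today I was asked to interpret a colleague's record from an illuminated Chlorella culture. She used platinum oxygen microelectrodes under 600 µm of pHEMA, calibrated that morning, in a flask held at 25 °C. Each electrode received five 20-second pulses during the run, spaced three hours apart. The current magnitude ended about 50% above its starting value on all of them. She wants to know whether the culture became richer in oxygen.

Could the measuring itself have raised the current? That can happen under thick pHEMA when pulses pile up by the hundreds, as they do with readings every few minutes all day, even if oxygen has time to diffuse back. Here each electrode was pulsed only five times. At a rough 0.1% apiece, that amounts to half a percent, which is negligible beside this rise. I'll convert the currents with her morning calibration in the ordinary way and tell her that oxygen increased by about half.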